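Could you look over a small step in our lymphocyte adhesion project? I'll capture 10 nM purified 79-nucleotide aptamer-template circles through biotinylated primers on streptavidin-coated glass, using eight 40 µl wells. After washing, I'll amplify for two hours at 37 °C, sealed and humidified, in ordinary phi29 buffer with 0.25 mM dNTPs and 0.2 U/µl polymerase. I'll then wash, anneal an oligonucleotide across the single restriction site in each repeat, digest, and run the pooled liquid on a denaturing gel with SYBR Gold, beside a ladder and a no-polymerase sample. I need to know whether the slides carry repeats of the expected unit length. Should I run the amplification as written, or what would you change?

Start with how much DNA enters a well. Forty microlitres at 10 nM is 0.4 pmol of circles, and the first wash removes whatever has not been captured. Suppose, cautiously, that only one percent is both captured and copied. That leaves 4 fmol of growing strands, each held by its biotinylated primer.

Phi29 can plausibly add around a thousand repeats to each strand in two hours, giving about 4 pmol of repeats, or 100 ng per well. Your nucleotides can support micrograms, so running short would mean that you already had plenty of product. The sealed, humid chamber takes care of drying, and the biotin attachment is stable at 37 °C. Vigorous amplification can compact DNA with magnesium pyrophosphate, but your modest nucleotide concentration limits this, and you need only part of the product to be accessible.

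The next wash discards unattached DNA, which is useful because you are asking what the slide carries. The oligonucleotide then makes each restriction site double stranded. Cutting two neighbouring sites releases one 79-nucleotide unit into the liquid you collect, leaving only the anchored end behind. Missed sites give 158, 237 and higher multiples, which support the same repeat length. Even a tenth of the estimated yield, pooled from eight wells, is easily visible with SYBR Gold.

On the denaturing gel, the short oligonucleotide pieces separate from the product. Could leftover template imitate a repeat? It has the same sense as the cutting oligonucleotide, so the two should not pair, and it is scarce beside the amplified DNA. Your no-polymerase lane shows that background anyway.

Run the amplification as written. I am confident it suits your question. A band at 79 nucleotides, with or without higher multiples, that is absent from the no-polymerase lane shows that the slides carry the expected repeats.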